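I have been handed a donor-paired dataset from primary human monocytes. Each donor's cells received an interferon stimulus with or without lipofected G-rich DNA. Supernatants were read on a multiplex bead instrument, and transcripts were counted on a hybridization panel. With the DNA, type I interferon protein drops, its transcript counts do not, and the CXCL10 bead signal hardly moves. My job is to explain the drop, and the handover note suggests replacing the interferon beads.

CXCL10 can keep being made while most translation, including that of interferon, has stopped. Its bead signal therefore cannot reassure me about these cells, and transcript counts say nothing about ribosome loading. New beads would address neither gap.

I need fresh cultures with viability measurements, untreated wells, and a stimulated control receiving the same mass of DNA with its terminal guanines changed to thymines.

My priority is polysome profiling. I will add cycloheximide at 100 µg/ml around hour eight, spin cytosolic extracts through 10–50% sucrose, and look for shrinking polysome peaks at 254 nm. Four fractions will each get identical foreign RNA before extraction and RT-qPCR. A transcript's share in a fraction is 2^(Ct_spike − Ct_target) over the sum of those values. Escape would push CXCL10 heavier as IFNB1 goes lighter.

If cells are scarce, I can give 1 µg/ml puromycin for ten minutes at hour six and blot against total protein, though that only tests global synthesis. The direct translation evidence comes from THP-1 cells, so I must verify shutdown in these donors.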